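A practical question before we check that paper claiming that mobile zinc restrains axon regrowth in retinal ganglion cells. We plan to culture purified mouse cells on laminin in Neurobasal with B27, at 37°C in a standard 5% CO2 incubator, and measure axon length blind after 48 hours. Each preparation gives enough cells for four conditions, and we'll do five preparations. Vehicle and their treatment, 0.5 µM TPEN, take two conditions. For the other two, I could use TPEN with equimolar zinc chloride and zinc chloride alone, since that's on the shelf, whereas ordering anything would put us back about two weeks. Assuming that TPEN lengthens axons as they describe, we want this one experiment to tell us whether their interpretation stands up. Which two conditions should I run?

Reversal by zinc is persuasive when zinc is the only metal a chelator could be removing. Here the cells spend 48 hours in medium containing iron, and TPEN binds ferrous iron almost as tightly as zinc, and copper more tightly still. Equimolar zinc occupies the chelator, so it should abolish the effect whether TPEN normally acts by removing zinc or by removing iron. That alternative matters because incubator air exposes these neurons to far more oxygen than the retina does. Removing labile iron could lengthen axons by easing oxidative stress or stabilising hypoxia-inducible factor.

Copper needs the same scrutiny. Its stronger binding suggests that it might displace zinc and escape the rescue, but affinities say nothing about how fast that exchange occurs. Cellular copper is also mostly tightly held Cu(I), which might seem beyond TPEN's reach altogether.

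Neither point can be settled from the stated facts, and the answers rest on experimental results with this chelator that have not been widely tested. In oxygenated conditions, TPEN strips even tightly bound Cu(I) by trapping it as Cu(II). Zinc leaves TPEN slowly, and preloading blocks that capture too. Rescue is therefore expected whichever metal matters. Selective copper removal can also promote retinal axon regeneration after injury, which makes copper the rival to test ahead of iron.

Accept the two weeks, and run the membrane-permeant Cu(I)-selective chelator PSP-2 as one condition and PSP-2 preloaded with equimolar Cu(I) as the other. Set the dose with a 48 hour viability pilot of both forms, working up towards 10 µM, and confirm copper depletion if material permits.

If free PSP-2 lengthens axons and the loaded form does not, the TPEN effect cannot be assigned to zinc. If only TPEN works despite copper depletion, zinc becomes more plausible, although iron and manganese remain open.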